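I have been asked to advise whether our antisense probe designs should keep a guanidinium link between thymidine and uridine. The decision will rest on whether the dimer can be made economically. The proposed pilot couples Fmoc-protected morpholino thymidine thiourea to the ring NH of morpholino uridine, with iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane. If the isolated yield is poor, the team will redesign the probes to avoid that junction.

I need this pilot to measure what the junction can deliver under suitable conditions. As drafted, it would penalize the junction for our choice of base. TMP looks too hindered to react, yet with these two partners in dichloromethane it forms adducts that make up the major side products. We could discard good designs over an avoidable loss.

I will use a large excess of N-ethylmorpholine, which has no NH, increases this yield and does not strip the Fmoc protecting group. My first setup will be 0.11 mmol of uridine in 2–4 mL of dry dichloromethane, followed by 0.12 mmol of iodine, the base and 0.10 mmol of thiourea.

I can't assume the best loading, so I will try 0.5, 1 and 2 mmol of base. I will sample each room-temperature reaction at 15, 30 and 60 minutes and compare product peaks against an internal standard by liquid chromatography–mass spectrometry. Then I will purify a batch at the loading where the yield flattens, and base my recommendation on that isolated yield.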